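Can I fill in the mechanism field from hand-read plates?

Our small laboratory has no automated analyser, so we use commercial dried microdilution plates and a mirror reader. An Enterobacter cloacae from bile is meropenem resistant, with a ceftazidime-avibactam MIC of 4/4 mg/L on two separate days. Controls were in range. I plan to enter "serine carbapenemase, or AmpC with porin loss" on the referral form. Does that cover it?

Best answer: Those are likelier, but add "metallo-β-lactamase (MBL) less likely, not excluded". Although avibactam does not inhibit MBLs, these enzymes need zinc, and ordinary broth apparently holds too little for some producers to test resistant. Hand-read plates share this weakness with analysers, and neither repeats nor passing controls expose it. How many carriers look susceptible differs between collections.

Whatever the species, run PCR or a lateral flow assay covering NDM, VIM and IMP, ideally before anyone starts the drug.

If you have neither, incubate 10 µg meropenem disks for four hours in broth suspensions of the isolate with and without 5 mM EDTA. Transfer them to a susceptible E. coli lawn overnight. Provided the plain tube shows carbapenemase activity, a zone at least 5 mm wider with EDTA indicates an MBL. An accompanying serine carbapenemase can hide that difference.

Run this activity test after a positive PCR too, before blaming zinc, since the gene could be broken. If you find an MBL, tell the clinicians that the susceptible result is unreliable.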